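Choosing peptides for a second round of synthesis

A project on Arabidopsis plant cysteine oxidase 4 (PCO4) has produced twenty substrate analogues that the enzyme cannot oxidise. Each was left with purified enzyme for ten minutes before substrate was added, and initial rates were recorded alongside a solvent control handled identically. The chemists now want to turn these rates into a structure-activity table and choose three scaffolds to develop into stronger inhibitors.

Remeasure before ranking. Preincubation with unreactive substrate mimics can accelerate PCO4 several-fold, so a useful inhibitor may appear to be an activator. The solvent control never meets the mimic and cannot correct this.

Premix each analogue with substrate, start with enzyme, and calculate R = analogue rate / solvent rate from linear initial slopes. Shortlist analogues whose R falls below one by more than control scatter, then choose scaffolds from dose-response curves obtained in that same order. Run preincubation as a separate condition with its own controls, and keep those rates out of the ranking.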